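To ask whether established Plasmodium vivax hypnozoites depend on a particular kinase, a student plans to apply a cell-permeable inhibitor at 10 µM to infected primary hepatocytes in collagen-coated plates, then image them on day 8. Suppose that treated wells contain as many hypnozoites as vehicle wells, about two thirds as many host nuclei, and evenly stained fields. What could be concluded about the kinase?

Model answer: The treatment reaches both the target and the cells on which the measurement relies. Whenever such cells must perform a step before an effect can be seen, disabling that step makes a real effect seem absent. For example, cancer cells made senescent by chemotherapy can lose their standard senescence stain after a pulse of bafilomycin, while otherwise remaining senescent in appearance. The drug probably disrupts the lysosomal enzyme that produces the colour.

Here the necessary step is removal of injured parasites, and losing a third of the nuclei shows that the host is suffering. The count may therefore understate the injury, and the student could wrongly declare the kinase dispensable.

Nothing can yet be concluded. Hypnozoite counts measure clearance, which appears to need healthy hepatocytes, so a selective inhibitor can look inactive at a toxic dose. Any well with roughly 20% or greater nuclei loss calls for retesting, even when its parasite count hasn't moved. The student should try 1 and 0.1 µM, then confirm with about twelve threefold dilutions from 50 µM, in duplicate, counting nuclei throughout. If activity was masked, counts should dip at harmless doses and rebound as toxicity begins. Only reproducible inhibition without nuclei loss would justify pursuing the kinase on this evidence.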